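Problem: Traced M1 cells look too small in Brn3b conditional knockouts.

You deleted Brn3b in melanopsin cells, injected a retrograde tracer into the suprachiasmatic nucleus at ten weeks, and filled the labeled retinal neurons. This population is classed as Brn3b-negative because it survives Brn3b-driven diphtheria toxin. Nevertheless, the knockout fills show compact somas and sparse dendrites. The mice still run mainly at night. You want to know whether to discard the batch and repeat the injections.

Likely cause: The change may be real. These cells carry some Brn3b mRNA, and probably escape ablation because they make too little toxin. Size falls with Brn3b level from M4 through M2 to M1, and deletion can take M1 below its normal range.

Remedy: Keep the batch. Most importantly, quantify Brn3b by fluorescent in situ hybridization in traced control cells, taking mean intensity minus background and using knockout retina to check specificity.

Verify M1 identity by markers and stratification, which should be largely preserved. Compare ventral with ventral and dorsal with dorsal, expecting more expression and greater shrinkage ventrally. Count cells to exclude loss.

Next, collect three weeks of wheel running under a 12:12 cycle at 100 lux, and score the final eight days. Look for a lower chi-square periodogram peak, earlier and less consistent onsets, and a higher ratio of light-phase to total counts. Period and overall activity should hold steady.

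Caution: Supporting samples are small, so judge magnitude from your own animals. Attributing the effects specifically to gene loss in these cells requires projection-restricted deletion.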